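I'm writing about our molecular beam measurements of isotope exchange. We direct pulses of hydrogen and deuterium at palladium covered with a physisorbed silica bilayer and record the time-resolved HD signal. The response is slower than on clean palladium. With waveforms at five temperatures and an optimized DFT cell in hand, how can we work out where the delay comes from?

Simulate the waveforms from two independent sets of barriers. Let the silica relax freely for one. For the other, lock its atoms' starting x and y coordinates and let their heights adjust. Its sideways alignment is unknown and could shift a barrier by some 0.7 eV, while freezing it would probably overstate repulsion.

Both sets need entry and exit through each silica layer, since passage may cause your delay. In each kinetic model, rescale forward and reverse constants together to locate the controlling step. Assign the delay only if both agree.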